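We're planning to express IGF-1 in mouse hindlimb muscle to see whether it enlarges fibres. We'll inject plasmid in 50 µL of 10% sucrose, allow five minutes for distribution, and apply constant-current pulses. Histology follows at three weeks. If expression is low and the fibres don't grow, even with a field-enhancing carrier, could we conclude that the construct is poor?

Your inference assumes that an advantage established at one moment is still there several minutes later. Living systems often wear such advantages away. Silenced yeast DNA, for instance, blocks an induced polymerase well at first but leaks later, possibly through brief openings, so its early state is a poor guide to its later one.

Your advantage is reduced conductance, and it will have lapsed before you pulse. You could therefore reject a sound construct because of weak delivery.

In mouse muscle, the reduction is around 40% smaller after one minute and absent after five, probably owing to ion entry and dispersal. Even the shorter wait roughly halves expression. Arm the stimulator first with double the baseline voltage available, and pulse immediately after injection. Before judging the construct, confirm that current divided by voltage during the pulse was below its pre-injection value.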